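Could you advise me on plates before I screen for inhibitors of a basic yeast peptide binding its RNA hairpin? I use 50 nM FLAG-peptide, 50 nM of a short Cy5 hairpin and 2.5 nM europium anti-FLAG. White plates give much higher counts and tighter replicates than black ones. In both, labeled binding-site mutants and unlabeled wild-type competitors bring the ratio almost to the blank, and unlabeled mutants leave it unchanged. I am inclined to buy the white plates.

Buy the white plates and proceed with your present reagents. Picking the brightest option is risky when the extra signal survives mutation of the binding site or resists competition, as can happen with streptavidin detection or long RNA. Your controls fall almost to the blank in both plates, so the brighter reading reflects specific, displaceable binding. White wells simply return more light to the detector.

Set the reader for the white plates, make sure neither channel saturates, and record emission at 665 nm divided by emission at 615 nm. Incubate peptide and RNA with compounds for half an hour, add antibody, and read after another half hour.

Run one plate split between solvent-only and wild-type competitor wells. From those groups, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|, and start the library if it is above 0.5. Carry both controls on each plate. Confirm hits by gel shift, then examine interaction-dependent and independent readouts in yeast alongside viability.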